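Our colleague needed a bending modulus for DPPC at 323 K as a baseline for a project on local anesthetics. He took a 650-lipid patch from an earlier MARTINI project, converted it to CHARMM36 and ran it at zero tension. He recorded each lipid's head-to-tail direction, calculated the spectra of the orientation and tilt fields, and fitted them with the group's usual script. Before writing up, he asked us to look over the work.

Establish first which signal was fitted, because that determines how large the patch must be. He fitted lipid orientations and tilts, and about 650 lipids is a reasonable size for that analysis.

A box borrowed from MARTINI causes trouble when the moduli come from correlations between the two leaflets' heights. Those fits must stay below the decoupling wavevector, which for DPPC is 0.82 nm⁻¹ in CHARMM36 against roughly 1.1 nm⁻¹ in MARTINI. Precise work then takes around 1,800 lipids. Tilt spectra remain usable at higher wavevectors, so that requirement does not apply to him.

He should keep the trajectory and finish the ordinary checks. These are to discard equilibration, compare estimates from successive time blocks, and confirm that modest changes in the fitted range leave the modulus stable. His methods section should state how he defined the surface and tilt fields, since those choices affect the answer. A value near 26 kT would be expected for this model. We see no reason to build a larger system, and the write-up can proceed.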